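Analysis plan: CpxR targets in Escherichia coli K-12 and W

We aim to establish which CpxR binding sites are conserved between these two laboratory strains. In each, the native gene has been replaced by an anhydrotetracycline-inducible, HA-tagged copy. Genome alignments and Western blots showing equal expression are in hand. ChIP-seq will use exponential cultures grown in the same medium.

Equal expression does not ensure comparable lists, because phosphorylation can differ about fivefold and conceal sites in either strain. Both strains will therefore undergo replicated ChIP-seq at 50 and 200 ng/ml inducer, with phosphorylated fractions measured by Phos-tag at each dose. Sites passing identical thresholds in each strain at either dose will count as shared. We will interpret each site's enrichment across doses alongside phosphorylation, treating promoters and other regions separately, and will not infer activity from peak counts. Because evidence across laboratories is mixed, we will check CpxR's response in a kinase-deficient derivative.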